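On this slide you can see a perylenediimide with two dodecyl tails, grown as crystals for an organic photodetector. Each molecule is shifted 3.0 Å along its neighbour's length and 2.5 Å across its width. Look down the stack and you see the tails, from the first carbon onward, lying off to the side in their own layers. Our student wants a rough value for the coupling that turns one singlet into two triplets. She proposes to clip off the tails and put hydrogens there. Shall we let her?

Ask where the atoms she is removing actually sit. When these molecules slide about three ångströms lengthwise and hardly at all sideways, the start of one tail lands above the next molecule's π system. Clip it to hydrogen or methyl and your coupling may be off by something like a factor of two, although the excitation energy looks fine. In such a crystal you keep an ethyl group at the very least.

Now, we do have the three ångströms. But look at the second number. A sideways shift of two and a half ångströms has carried the tails off the neighbouring core, and the view down the stack confirms it. Nothing she wants to remove is lying over that core.

So yes, we let her. She caps with hydrogen, leaves the cores where the crystal puts them, and builds her neutral and ionic monomer states. She mixes charge transfer into both the initial and final states, evaluates the coupling for each exciton combination, and has the estimate she wanted at a fraction of the cost.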